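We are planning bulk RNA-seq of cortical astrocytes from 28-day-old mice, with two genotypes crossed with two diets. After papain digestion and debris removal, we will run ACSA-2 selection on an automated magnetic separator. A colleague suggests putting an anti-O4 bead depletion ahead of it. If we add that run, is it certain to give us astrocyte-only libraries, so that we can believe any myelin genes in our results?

A bulk library pools RNA from everything in the tube, so a change in the mix of cells can read as a change in expression. ACSA-2 eluates from myelinating mouse forebrain can be about one-third O4-positive, and unequal carry-over across your four groups could create false hits. That figure comes from limited data on one mouse colony, so yours may differ.

No, depletion is not certain to work that well. It removes most O4 signal, but myelin genes can still rank among the top hits. It may also cost astrocytes, and its influence on expression is not established.

Run a pilot from every group on your separator. Stain for ACSA-2, O4, viability and nuclei, using a cell-permeant dye. If live, nucleated O4-positive singlets are common or uneven, divide one suspension. Give half the anti-O4 run, keeping the unlabelled fraction, then select both halves with ACSA-2. Compare astrocyte yield and, because beads could hide O4 staining, Mog relative to an astrocyte transcript by qPCR.

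Adopt depletion if Mog falls and yield holds, and otherwise use fluorescence sorting. Regard myelin hits as possible carry-over until you locate them inside astrocytes.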